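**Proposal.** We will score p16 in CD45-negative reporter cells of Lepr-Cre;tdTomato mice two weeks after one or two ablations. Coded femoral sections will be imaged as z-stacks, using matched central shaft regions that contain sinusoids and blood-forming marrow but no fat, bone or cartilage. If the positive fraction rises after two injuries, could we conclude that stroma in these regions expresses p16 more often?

**Review.** Observer bias is the obvious concern, and coding the sections deals with it.

I also considered whether the label could belong to cells other than those named, since signals that spread or endure get misattributed. Inactive genes in lipid vesicles, for instance, can appear active, probably by receiving their neighbours' product. The marrow version requires descendants that have changed type while keeping the reporter. Across twice-injured marrow, adipocytes meet that description and carry most of the lineage's p16, so whole-section counts must separate them from stroma.

Your regions contain no adipocytes, nor the bone and cartilage that this lineage can also form. Their nuclei therefore cannot account for a rise. The conclusion would hold for the regions as you word it, and I recommend scoring as proposed.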